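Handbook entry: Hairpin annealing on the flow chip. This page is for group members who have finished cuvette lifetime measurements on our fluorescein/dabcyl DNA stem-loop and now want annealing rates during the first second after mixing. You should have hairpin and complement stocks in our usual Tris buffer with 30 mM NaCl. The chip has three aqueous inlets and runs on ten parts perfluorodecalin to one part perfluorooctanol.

1. Remake your solutions in 25 mM Tris (pH 7.5), 150 mM NaCl and 0.2 mM MgCl2. With this oil, low salt distorts hairpin decays even if they are salt-insensitive in cuvettes.

2. Fill all three syringes using that buffer, because one low-salt stream dilutes the rest.

3. Check hairpin and duplex lifetimes and amplitudes on the chip against cuvette values, since 150 mM is not established for every construct.

4. Resolve mismatches by increasing NaCl in both formats, as leftover distortion would bias your rates. Failing that, validate a better-passivating surfactant.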